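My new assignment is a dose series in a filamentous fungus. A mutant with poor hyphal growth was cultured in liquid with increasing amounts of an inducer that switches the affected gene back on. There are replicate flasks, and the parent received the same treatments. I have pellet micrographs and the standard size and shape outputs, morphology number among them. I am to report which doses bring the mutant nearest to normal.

Sorting on morphology number would be quick, but a flat result would tell me little. It reduces to about (solidity/aspect ratio)^1.5 and ignores size. When normal hyphae reappear here and there on a pellet, the rim gets shaggy, and the lost solidity can offset all the progress in roundness.

So I will give each measurement its own dose plot, including the share of total fungal area held in pellets. I will check the outlines so that debris and mats stay out of the pellet class. My ranking will rest on how far diameter, aspect ratio and that pelleted share remain from the equally dosed parent, with flasks supplying the uncertainty.

If solidity heads away from the parent while the rest improve, I must look at the rims before judging. Am I seeing healthy new growth, injury or poor segmentation? Support for the uneven regrowth account is slim and based on appearance, so I cannot assume it. Solidity stays out of the ranking unless the pictures show it reflecting recovery.

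Finally, I will compare my order with young hyphal length and length per branch on agar, and report ties and disagreements.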